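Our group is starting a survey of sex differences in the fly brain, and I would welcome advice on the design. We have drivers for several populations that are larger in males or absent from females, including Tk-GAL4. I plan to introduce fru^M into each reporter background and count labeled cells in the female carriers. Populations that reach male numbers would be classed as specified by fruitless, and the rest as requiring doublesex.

That rule would probably misclassify your Tk-GAL4 neurons. They fall short of male numbers in fru^M/+ females, yet are fully specified when the same allele sits opposite the fru^4-40 deficiency. One FruM-producing copy is present either way, so "carrier" is too loose a description. The cause has not been worked out, and the effect is documented only for this class, so you will need to check it for each driver.

First, build fru^4-40 into every reporter background. Because fru is on the third chromosome, insertions there may require recombination. This matters most, as it lets you base each sufficiency call on fru^M/fru^4-40 females.

Second, audit the stocks for tools inserted in fru. In particular, fru^FLP is hypomorphic and counts as neither a normal allele nor a null. Choose an outside recombinase such as Otd-nls:FLPo, and establish cell identity from arbors and FruM immunostaining.

Third, assemble the comparison panel. You need females without fru^M, plus +/+, +/fru^4-40 and fru^M/fru^4-40 males to catch effects of the alleles. Use fru^F/fru^4-40 males to ask whether FruM is necessary. Run a small, separate set of fru^M/+ females to size any shortfall.

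Fourth, tally cells per hemibrain, keeping a record of weakly labeled ones so that reduced expression is not mistaken for absence. Test the full genotypes by ANOVA with Tukey's comparisons. Back up the counts by tracing neurons, aligning them to a standard brain and measuring their major projection volumes. Tk-GAL4, at roughly five to six male-specific cells per side, makes a useful positive control.

Finally, revise the classification. A population that recovers over the deficiency was limited by the allele combination. One that stays short is a candidate for doublesex dependence, as you should expect for P1. Assay behavior independently, because even a male-sized Tk-GAL4 cluster drives far fewer lunges when activated in a female.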